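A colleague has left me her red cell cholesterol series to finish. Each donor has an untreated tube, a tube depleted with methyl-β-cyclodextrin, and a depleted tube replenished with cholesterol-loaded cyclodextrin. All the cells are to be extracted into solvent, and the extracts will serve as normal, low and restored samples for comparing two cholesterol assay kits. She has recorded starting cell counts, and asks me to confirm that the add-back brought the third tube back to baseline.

A rushed number could count leftover loading solution as cell cholesterol, or mistake cells lost during treatment for depletion. I need thorough washes and a proper denominator.

Do I need more than that? I remember that add-back can restore content while the cholesterol-enriched domains at the rim stay missing and the cells go on filtering poorly. When someone wants to interpret the deformability of replenished cells, that calls for live imaging, with rim and central domains counted separately.

But all of these cells are going into solvent, and the extracts themselves are the product. Extraction erases domains in every tube, and neither kit can respond to where a molecule once sat. Amount is the whole question, so the ordinary bulk assay is the right check.

1. I will wash every sample equally in isotonic buffer and test the last wash for carried-over cholesterol.
2. I will recount the washed cells, since her starting counts will not reflect losses along the way.
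3. I will extract equal numbers of cells in replicate, alongside a reagent blank, using the same solvent volumes throughout.
4. I will measure cholesterol by our established assay against a standard curve, staying within its linear range. That keeps the assigned values independent of the two kits being compared.
5. I will set an acceptance range from the untreated replicates before looking at the treated values.
6. For each donor, I will calculate percentage of baseline as 100 × treated cholesterol per cell ÷ untreated cholesterol per cell. The depleted sample should fall clearly below the range, and the replenished one should sit inside it, with no overshoot.

If those conditions hold, I will tell her that cholesterol content is restored, label the extracts with their measured concentrations and release them for the kit comparison. There is no reason to book the microscope.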